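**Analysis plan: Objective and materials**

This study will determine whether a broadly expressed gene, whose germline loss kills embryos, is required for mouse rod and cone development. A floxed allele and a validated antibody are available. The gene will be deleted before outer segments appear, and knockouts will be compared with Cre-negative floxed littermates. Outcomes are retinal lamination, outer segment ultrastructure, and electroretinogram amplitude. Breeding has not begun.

**Primary design requirement.** We will use supplier-verified 219-kb BAC-Crx-Cre. The 12-kb Crx promoter driver is excluded because its additional activity in pigment epithelium and brain risks whorls and systemic illness that would overstate the photoreceptor requirement. Electroretinography cannot resolve that ambiguity afterward, as responses may collapse with either construct.

**Validation.** Analysis will proceed once a tdTomato reporter marks photoreceptors and spares pigment epithelium. Bipolar recombination will be documented. Healthy heterozygotes will not count as validation, because one intact allele can conceal unwanted deletion. Protein loss will be judged by immunostaining to avoid inner retinal signal in lysates.

**Endpoints.** Lamination and disc formation will be scored separately at postnatal day 9, since discs can fail within a normally layered retina. Recordings will follow near day 15 and nuclear counts near day 17.

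**Interpretation.** Whorls, low weight, or malocclusion will trigger a search for recombination outside the neural retina. A normal phenotype will prompt assessment of paralogs. Because the driver preference derives from one gene pair, these checks are mandatory.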